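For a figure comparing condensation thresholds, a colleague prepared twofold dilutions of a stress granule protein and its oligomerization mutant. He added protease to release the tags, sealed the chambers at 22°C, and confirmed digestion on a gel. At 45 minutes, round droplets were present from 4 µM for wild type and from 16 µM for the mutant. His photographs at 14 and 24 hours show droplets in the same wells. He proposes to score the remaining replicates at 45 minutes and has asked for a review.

Score both proteins at 45 minutes, as he proposes, and bracket each threshold between the last clear well and the first with droplets. Here that gives 2–4 µM for wild type and 8–16 µM for the mutant.

An early reading misleads when a weakly interacting construct condenses long after its tag is gone. Some prion-like proteins stay clear for 10–12 hours, probably because nucleation is slow, and those need at least 12 hours in sealed chambers before any comparison. An oligomerization mutant is a natural candidate for that behavior. However, his photographs at 14 and 24 hours show that no additional wells developed droplets. Both boundaries had already settled at the first reading, so overnight incubation of each replicate is unnecessary.

The remaining work can follow his routine.

1. Prepare the same dilutions from tagged stocks in the same buffer. Both series already span their thresholds, so higher concentrations are not needed.
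2. Add the same amount of protease, seal the chambers immediately, and keep them at 22°C.
3. Verify on parallel aliquots that digestion is complete before imaging.
4. Photograph every well at 45 minutes with matching settings, counting round droplets and excluding fibrils or irregular clumps.
5. Record the bracket for each replicate, and add intermediate concentrations if the figure needs finer resolution.
6. Give the time, temperature and buffer in the legend. Describe the difference as roughly fourfold, since twofold dilutions limit its precision.

The values should be labeled apparent thresholds. To call them equilibrium values, he would need further evidence, such as a supernatant concentration that holds steady and does not depend on total protein. A new mutant, buffer or temperature would deserve its own time course, but for this pair under these conditions, he can go ahead.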